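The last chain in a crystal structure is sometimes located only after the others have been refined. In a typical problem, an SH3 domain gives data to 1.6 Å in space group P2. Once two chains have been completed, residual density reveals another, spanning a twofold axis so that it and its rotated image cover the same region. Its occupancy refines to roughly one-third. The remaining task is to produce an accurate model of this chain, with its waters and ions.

The customary response to weak density is to lower the contour and build. Here that reveals both orientations at once, and atoms belonging to one are readily assigned to the other. A temporary ordered supercell allows them to be viewed separately.

Begin by excluding twinning, a wrong space group and overlooked superlattice reflections, each of which calls for a different remedy. Then select the smallest cell that accounts for the occupancy without collisions. For one-third, this is a tripled cell whose consecutive sites contain the chain, its rotated image and a vacancy. Suppose these alternate along c. Retain the space group, provided that its operators reproduce the pattern.

Duplicate the ordered chains at one and two original c translations. Enter the weak chain only once, where it misses its mates, and make every chain fully occupied. Convert the merged data to (h, k, 3l) with REINDEX, which leaves them one-third complete.

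The separation itself comes from the next operation. **Extend the free-R flags over the entire supercell reflection list, unmeasured entries included, while preserving earlier assignments.** REFMAC5 then uses calculated structure factors for the absent terms of the 2mFo−DFc map. Reindexing alone would merely repeat the overlapped map three times.

Rebuild in Coot, where 1.5σ now roughly matches the former 0.5σ. Adjust the weak chain and one representative of each ordered chain, and add waters and ions. Before every refinement, replace the translated chains with fresh copies, and apply NCS restraints. Because two-thirds of the terms come from the model, the fit is deceptively good and omitted features are faint. Geometry and rotamers therefore need scrutiny every round. The difference map retains the original periodicity, so contacts and chemistry must decide which copy owns a peak.

Lastly, fold the model back into the measured cell and discard the duplicates. Ordered chains stay at 1.0, while the weak chain and its solvent take 0.33. Run REFMAC5 once against the original data, and examine R-free and difference density. Deposit this model with an account of the disorder, providing the supercell model and map coefficients as supporting files.

The benefit has been judged only qualitatively, on one structure. Lower resolutions and other occupancies remain untested.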